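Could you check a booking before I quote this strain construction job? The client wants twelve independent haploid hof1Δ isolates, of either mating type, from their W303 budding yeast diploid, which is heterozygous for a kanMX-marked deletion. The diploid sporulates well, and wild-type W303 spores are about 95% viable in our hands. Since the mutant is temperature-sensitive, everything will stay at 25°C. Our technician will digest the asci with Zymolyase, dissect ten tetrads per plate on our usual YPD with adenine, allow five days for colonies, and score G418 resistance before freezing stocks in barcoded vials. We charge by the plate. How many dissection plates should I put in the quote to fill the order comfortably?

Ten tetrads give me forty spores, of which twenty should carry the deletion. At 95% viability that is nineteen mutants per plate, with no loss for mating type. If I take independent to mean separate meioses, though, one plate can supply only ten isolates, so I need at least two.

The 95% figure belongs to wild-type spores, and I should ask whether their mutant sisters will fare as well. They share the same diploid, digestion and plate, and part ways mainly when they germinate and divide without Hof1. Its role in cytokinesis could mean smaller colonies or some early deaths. Nothing I have said establishes that those deaths will be few. To get there I would have to assume that 25°C is permissive whatever the cells are growing on. That is the usual expectation, and I could not reason my way to the exception from this booking.

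It has been found experimentally that the medium decides the outcome. In W303, hof1Δ spores tend to be inviable on YPD at 25°C, while most survive on synthetic glucose plates, forming smaller colonies than their sisters. The mechanism is unknown, and I would not extend such limited evidence to other mutants. It does mean that multiplying our usual plates is unlikely to fill the order. With the medium changed, thirty tetrads should give over twenty independent isolates even if only half the mutants grow.

I will quote three dissection plates of supplemented synthetic glucose medium at 25°C, and keep the segregants off YPD because of the risk of losing them. We will score one plate first, to confirm that its small colonies carry the deletion and are numerous enough.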